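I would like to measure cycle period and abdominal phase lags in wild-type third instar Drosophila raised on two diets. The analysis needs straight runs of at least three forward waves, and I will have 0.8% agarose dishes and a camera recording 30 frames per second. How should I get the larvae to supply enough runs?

Any analysis that demands consecutive cycles raises the question of whether the animal will offer them. Waiting fails when the behaviour is rare and short-lived. That is so for backward crawling, which seldom lasts beyond two waves, and for which a floss filament left tied around the thorax provides bouts of 3–10.

Your waves, however, are forward ones. This is the larva's ordinary gait on agarose, repeated about once a second in long runs, so it needs no inducement. Rinse and blot each larva, set it on the agarose and invert the dish to see the denticle bands. Let it settle for 30 seconds, film it crawling freely for 1–2 minutes, and choose the straight stretches.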